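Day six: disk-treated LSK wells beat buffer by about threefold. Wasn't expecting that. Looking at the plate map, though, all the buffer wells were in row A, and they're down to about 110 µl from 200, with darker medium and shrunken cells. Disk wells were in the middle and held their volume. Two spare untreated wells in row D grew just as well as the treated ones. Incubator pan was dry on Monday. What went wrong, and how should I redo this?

Your buffer wells dried out. With the pan empty, the edge row lost about 45% of its volume, concentrating the medium roughly 1.8-fold, which explains the shrunken cells and poor growth. The untreated wells in row D matched the treated ones, so there's no sign here that the disks helped. Topping up now won't rescue the comparison.

Refill the pan with sterile water and give it a weekly check. Redo the experiment with fresh LSKs in the inner 60 wells only, filling the perimeter with 200 µl of sterile PBS. Include disks, an equal volume of their buffer, and untreated cells, with four to six wells each, randomised across the plate. Keep it towards the back of the incubator, away from the door.

Add a few medium-only wells and measure their volume on days three and six. If they lose more than about 5 to 10%, use a gas-permeable seal or put the plate in a vented box with a dish of water. Count absolute viable cells and LSKs with counting beads, since cells per microlitre misleads when volumes differ, and repeat across three sorts.

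The untreated arm also checks the buffer itself. If interior buffer wells still lag, look for azide or residual cholate and dialyse the disks into PBS. Warn anyone else who had plates in that incubator, too.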